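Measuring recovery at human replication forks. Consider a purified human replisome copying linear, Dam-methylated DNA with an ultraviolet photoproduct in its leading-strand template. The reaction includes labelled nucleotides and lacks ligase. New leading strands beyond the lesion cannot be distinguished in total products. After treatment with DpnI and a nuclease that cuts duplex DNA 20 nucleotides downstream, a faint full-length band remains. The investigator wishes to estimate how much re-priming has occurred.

Counting the whole band risks overestimating re-priming, because lagging-strand daughters may also escape cleavage so near the lesion. They are duplex farther downstream too, so distant cleavage cannot expose them. Instead, distribute three distinct sites out to approximately 85 nucleotides, a distance restart gaps can exceed. Widen the digest stepwise and examine survivors on native, then denaturing, gels. Stop when Okazaki fragments disappear while stalled and restart strands remain. The result is a lower bound. Because the distances derive from qualitative yeast observations, this calibration is essential for human primases, which may leave shorter gaps.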